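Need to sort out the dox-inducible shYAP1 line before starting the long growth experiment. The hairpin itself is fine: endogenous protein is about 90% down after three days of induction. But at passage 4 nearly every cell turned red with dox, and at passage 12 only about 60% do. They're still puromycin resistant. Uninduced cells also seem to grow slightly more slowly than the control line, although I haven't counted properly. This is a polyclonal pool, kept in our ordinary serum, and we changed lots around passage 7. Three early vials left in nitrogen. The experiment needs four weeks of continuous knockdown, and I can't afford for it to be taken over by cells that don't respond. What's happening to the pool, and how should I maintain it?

Most likely the inducible cassette is silencing, which puromycin resistance won't reveal, and nonresponders are taking over. Leaky YAP1 knockdown would favour them, particularly if your new serum contains tetracyclines.

- Thaw one early vial into tetracycline-free serum with puromycin, and bank plenty immediately.
- Compare both serum lots with tetracycline-free serum, without dox, checking red signal, YAP1 and cell counts. Leak that disappears implicates the serum.
- If induction is below about 95%, pulse dox for 24–48 hours, sort red cells and let them recover without it.
- Start within two or three passages, refresh dox every two days, and check red fraction and YAP1 weekly.

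Knockdown itself will favour escapers, so if the pool still drifts, use two or three tight, uniformly inducible clones.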